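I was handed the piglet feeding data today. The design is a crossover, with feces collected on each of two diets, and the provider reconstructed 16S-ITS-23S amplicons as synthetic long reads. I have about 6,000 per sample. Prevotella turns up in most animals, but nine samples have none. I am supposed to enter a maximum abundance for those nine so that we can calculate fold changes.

These counts come from molecules that survived amplification, reconstruction and classification, so my zeros could reflect losses along the way. Long amplicon profiling can miss a genus at 10% or more while finding it in other samples. That means neither my 6,000 reads nor the positive piglets justify entering 0.05%.

I'll enter "not detected" and run short-read 16S on the same DNA, with different primers, positives and blanks. Any ceiling must come from that assay's validated limit. Labs' experiences differ, so I'll also send our provider a mock community of pig gut strains.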